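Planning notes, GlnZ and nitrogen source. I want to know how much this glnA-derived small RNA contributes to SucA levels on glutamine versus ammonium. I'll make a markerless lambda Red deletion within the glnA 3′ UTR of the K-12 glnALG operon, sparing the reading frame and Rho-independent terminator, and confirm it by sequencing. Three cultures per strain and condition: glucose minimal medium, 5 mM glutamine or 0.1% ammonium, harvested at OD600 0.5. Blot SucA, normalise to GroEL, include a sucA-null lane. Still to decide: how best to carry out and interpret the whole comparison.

Could the deletion shift SucA through GlnA or NtrB/NtrC instead? It would have to disturb their expression enough to change nitrogen status. The promoters and coding sequences stay intact, the retained terminator still protects the mRNA's end and limits readthrough into glnLG, and there is no cassette to cause polarity. A modest change in glnA mRNA stability is possible, but feedback on transcription and adenylylation buffers glutamine synthetase activity. That is unlikely to rival losing a direct repressor of sucA, so the design stands.

Grow parent and mutant side by side, pre-adapted to each medium. Keep SucA and GroEL signals in the linear range, put all four groups on each blot, and use the null lane to identify the band. Analyse log SucA/GroEL for a strain-by-medium interaction.

Glutamine is nitrogen-limiting and induces glnA, so I expect the deletion to raise SucA more there than on ammonium. The mutant/parent ratio in each medium gives GlnZ's contribution, and the glutamine ratio divided by the ammonium ratio gives its nitrogen-dependent part.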